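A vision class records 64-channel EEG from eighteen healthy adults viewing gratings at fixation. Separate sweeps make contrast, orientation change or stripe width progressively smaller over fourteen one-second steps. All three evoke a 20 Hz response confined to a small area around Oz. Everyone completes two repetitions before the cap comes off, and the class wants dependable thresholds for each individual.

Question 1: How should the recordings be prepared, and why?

Answer: Use the mean of Oz, O1, O2, POz and Iz as the reference, subtracting it from every channel. Beforehand, repair defective channels and verify the compact peak on an average-referenced map.

Keeping the whole-head average is tempting, since close neighbors carry some of the response. However, detection depends on the response relative to noise. Those neighbors share much of Oz's background activity and proportionally less of its focal response, so subtracting them can lift z-scores while lowering amplitude. Oz survives being in its own reference: it equals 0.8 × (Oz − mean of the other four), a scaled approximation to a Laplacian.

Question 2: How does the class turn the prepared signals into thresholds?

Answer: At each step, average the trials as waveforms and obtain the amplitude spectrum. Treat the six bins from 13 to 18 Hz and the six from 22 to 27 Hz as noise. Subtract their mean from the 20 Hz amplitude and divide by their standard deviation to get z.

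For every person and sweep type, pick the one electrode with the top mean z across the seven most visible steps. Do not merge the five cluster signals, as they add to zero. Proceed from easy to difficult stimuli. The threshold is the last step that misses significance while at least three of the four before it exceed 2.33.

Question 3: What improvement can the class expect, and how can they check it?

Answer: Contrast and orientation thresholds may agree better between repetitions, but a reliability benefit for spatial frequency is not established. The evidence is narrow, so process the files with both references. For each sweep type, compare z-scores, unobtainable thresholds and ICC(3,1), resampling participants to put intervals on the differences. Broad or lateralized responses, or noise unshared between electrodes, can remove the benefit. Even good agreement does not show that thresholds will hold next week or match what people can see.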